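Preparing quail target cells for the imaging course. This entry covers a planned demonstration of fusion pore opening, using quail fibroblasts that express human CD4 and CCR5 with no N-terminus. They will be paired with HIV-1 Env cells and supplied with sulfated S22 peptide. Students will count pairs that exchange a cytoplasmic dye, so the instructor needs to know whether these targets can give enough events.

A rushed trial could wrongly reject these targets. In established cell fusion assays, at least one Env fuses severalfold more after a cool hold with S22, a gain that late addition loses.

1. Add 200 μM S22 at mixing, because time with peptide is what counts.
2. Allow 2 h at 27°C, then 2 h at 37°C, to complete the schedule.
3. Run the same dose directly at 37°C, with peptide-free controls for both schedules, since quail targets may respond differently.
4. Adopt the hold for the course if peptide-dependent dye exchange clearly rises. Otherwise, omit it.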